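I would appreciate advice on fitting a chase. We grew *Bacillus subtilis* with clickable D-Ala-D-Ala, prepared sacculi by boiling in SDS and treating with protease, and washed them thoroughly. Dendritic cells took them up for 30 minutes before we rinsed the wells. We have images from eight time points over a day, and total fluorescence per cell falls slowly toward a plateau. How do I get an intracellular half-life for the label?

You can fit the data you already have. A chase underestimates turnover when viable bacteria carry a store of probe past the wash and go on adding it to new wall. Your cells received purified sacculi, which have neither cytoplasm nor working synthetic enzymes. Nothing can put label back into them, so the standard decay analysis applies.

1. Outline each dendritic cell and measure its integrated fluorescence, using identical imaging settings and subtracting background.
2. Check host cell counts across the series, because division or selective detachment could change the average without any digestion.
3. Take the end of the uptake period as time zero, and fit each independent experiment to L(t) = A·exp(−kt) + C, where C is the plateau.
4. Inspect the residuals for a lag or a second phase. If one exponential fits well, calculate ln(2)/k and give its spread across experiments.

Call this the half-life of the clearable label, and report the plateau fraction alongside it. There is no need for additional drug treatments.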